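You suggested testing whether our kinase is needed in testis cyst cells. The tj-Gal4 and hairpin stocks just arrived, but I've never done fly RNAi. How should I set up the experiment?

Cross tj-Gal4 virgins to hairpin males at 25°C and examine the sons' testes, then follow up any phenotype with adult-only knockdown.

1. Expand the stocks and check their balancer markers. Collect virgins within eight hours of clearing vials at 25°C.

2. Set up two or three vials per cross, each with about eight virgins and four males, and flip every two or three days. If the hairpin is on the X, reverse the cross so that sons inherit it.

3. In parallel, cross the driver to a control hairpin from the same collection, such as mCherry RNAi, and your hairpin to w1118. Cross the driver to UAS-GFP too, to confirm expression.

4. Progeny emerge after about ten days. Collect males without balancers and keep them at 29°C to strengthen knockdown, dissecting 20 to 30 testes per genotype at about 3, 7 and 14 days.

5. Fix in 4% formaldehyde for 20 minutes. Stain for Tj (early cyst cells), Vasa (germ cells) and Fas3 (hub), with DAPI. Add Zfh1 and Eya to distinguish cyst stem cells from later cyst cells.

6. Count cyst cells and germline stem cells, blind to genotype. Look for small, DAPI-bright germ cells spreading away from the tip, a classic sign that cyst cells are failing to support differentiation.

If the males die or their testes are already tiny at eclosion, add tub-Gal80ts, raise them at 18°C and shift adults to 29°C for one to two weeks. Start building that stock now, since it takes a few generations.

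Confirm a phenotype with a second, non-overlapping hairpin or an RNAi-resistant rescue. Before assigning it to cyst cells, check whether the hub keeps the kinase, since RNAi can reach cells where the driver gives no visible GFP. Before trusting a negative, check knockdown by antibody or in situ hybridization, because other cells can mask it in whole-testis qPCR. UAS-Dicer-2 helps weak long hairpins, but isn't needed for short ones.

Practice dissecting spare males while the crosses develop, and keep experimental males away from females so that mating history is consistent.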